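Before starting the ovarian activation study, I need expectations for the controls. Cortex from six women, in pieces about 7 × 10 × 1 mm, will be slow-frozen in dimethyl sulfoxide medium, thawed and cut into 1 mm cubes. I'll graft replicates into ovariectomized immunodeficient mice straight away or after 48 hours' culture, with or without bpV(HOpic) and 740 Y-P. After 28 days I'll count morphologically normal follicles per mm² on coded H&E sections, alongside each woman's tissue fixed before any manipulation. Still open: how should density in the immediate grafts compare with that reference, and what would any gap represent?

Cortical cubes are grafted without a blood supply and remain hypoxic for several days while vessels grow in. This commonly costs roughly half or more of the follicles. Grafting also recruits primordial follicles into growth, further draining the resting pool.

Could freezing have removed much of the population beforehand? Primordial follicles are small and metabolically quiet, and they tolerate slow freezing in dimethyl sulfoxide well. Most remain morphologically normal after thawing, with losses of very roughly 10–20%. For illustration, 85% surviving freezing and 40% of those surviving grafting leaves 34%, against 40% with no freezing damage. That changes neither the expected direction nor the main cause. All graft groups also share the freezing step, so it cannot explain differences due to culture or activators.

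The immediate grafts should therefore have clearly lower density than the reference, at roughly a fifth to a half of it. Follicles are patchily distributed and grafts can shrink, so individual cubes will scatter widely. Count several spaced sections per cube, scoring only follicles with a visible oocyte nucleus, and compare within each woman, treating the six women as the independent units.

The gap represents the baseline cost of the whole freezing, thawing and grafting procedure, mostly from ischaemia and follicle recruitment after transplantation. Compare the untreated cultured grafts with this baseline for the effect of culture, and the treated with the untreated cultured grafts for the effect of the activators.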